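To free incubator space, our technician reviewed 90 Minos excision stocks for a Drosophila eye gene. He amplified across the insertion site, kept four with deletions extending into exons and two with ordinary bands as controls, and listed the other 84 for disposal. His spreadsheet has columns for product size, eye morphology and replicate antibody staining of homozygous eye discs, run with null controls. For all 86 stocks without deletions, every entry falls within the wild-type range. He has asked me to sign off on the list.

The disposal list is sound, and I would sign it.

Clearing out stocks by product size can cost a laboratory useful mutants when nobody has looked at their protein. PCR inspects only a short interval, so a line with a clean-looking excision and undamaged exons may nevertheless fail to make its product. Such a line needs to be saved, crossed to a deficiency and sequenced through the whole gene.

Here the staining column already answers that question. Every listed stock was tested as a homozygote, with replicates and null controls, and none showed reduced signal. With normal eyes and normal bands as well, there is no evidence of a lesion to pursue. An antibody can overlook an inactive protein or an isoform lacking its epitope, but nothing in these records points to either.

He should discard the 84, retain his two controls, and continue with the four deletions. Their next steps are the routine ones of mapping breakpoints, testing complementation and attempting rescue with the cDNA.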